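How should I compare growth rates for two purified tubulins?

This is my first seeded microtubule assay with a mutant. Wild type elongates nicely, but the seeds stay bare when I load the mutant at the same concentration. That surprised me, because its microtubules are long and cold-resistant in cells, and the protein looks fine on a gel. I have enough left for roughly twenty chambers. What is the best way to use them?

Most people would add more mutant, but that could make matters worse. Seeds grow only within a concentration window, above which tubulin assembles or aggregates in solution. Cold resistance suggests that your mutant's window may have moved downward. Bare seeds cannot settle this, although pelleting a warmed reaction can reveal polymer or aggregates.

Spend your first chambers on pure mutant, stepping from your usual concentration down to around a tenth of it. Keep going after you pass the point where wild type stops growing. If extensions appear, measure several concentrations nearby and fit rate = k × concentration − b for each protein. When the windows don't overlap, compare k, which reflects the apparent on-rate.

If the whole series fails, combine equal amounts of mutant and wild type, and pair each blend with pure wild type at the same total. Pick totals whose halves are too dilute for wild-type growth, and test the highest half alone. An inert mutant would leave the blend equally bare. Evidence for blending is limited, so save chambers for independent repeats and report those rates as blend rates.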